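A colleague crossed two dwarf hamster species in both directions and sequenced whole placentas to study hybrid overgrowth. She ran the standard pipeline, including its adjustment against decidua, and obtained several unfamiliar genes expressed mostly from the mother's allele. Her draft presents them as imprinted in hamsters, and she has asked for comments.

Most people would first check that the genes are not decidua-enriched and that overall ratios have returned to 50:50. Neither check protects her. The narrow maternal layer contacting invasive trophoblast travels with the placenta but barely registers in bulk decidua, so its genes stay undercorrected in both crosses. She should locate the transcripts in situ, remembering that trophoblast staining does not exclude a maternal contribution, and then count alleles in genotype-confirmed fetal cells. Until then, the draft should report maternal bias of unresolved origin and withdraw the imprinting claim.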